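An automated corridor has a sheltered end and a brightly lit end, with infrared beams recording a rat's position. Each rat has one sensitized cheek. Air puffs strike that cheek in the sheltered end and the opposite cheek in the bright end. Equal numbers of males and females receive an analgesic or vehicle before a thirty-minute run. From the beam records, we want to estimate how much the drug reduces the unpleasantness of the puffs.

Write a rat's percent time in the bright end as P(t) = B + A × g(t). Here B is starting preference, A is acquired avoidance, and g rises from zero in the first five-minute bin to one in the last.

The session average is B + A × mean(g). A higher B can offset a zero A, so equal averages cannot establish that both sexes learned. Subtracting the first bin from the last removes B and isolates A.

Now let the drug remove a fraction f of avoidance. The expected vehicle shift is A, the treated shift is (1 − f)A, and their difference is fA. If A is zero in one sex, that difference is zero however good the drug is. Pooling equal groups then yields half the other sex's effect.

The procedure follows from this. First estimate A from vehicle rats within each sex, checking its confidence interval, individual rises and overall preference for shelter. Where A is convincingly positive, estimate the vehicle-minus-drug shift with an interval. Elsewhere f cannot be determined, so report that sex as inconclusive. Pool only when both sexes show avoidance and behave comparably.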